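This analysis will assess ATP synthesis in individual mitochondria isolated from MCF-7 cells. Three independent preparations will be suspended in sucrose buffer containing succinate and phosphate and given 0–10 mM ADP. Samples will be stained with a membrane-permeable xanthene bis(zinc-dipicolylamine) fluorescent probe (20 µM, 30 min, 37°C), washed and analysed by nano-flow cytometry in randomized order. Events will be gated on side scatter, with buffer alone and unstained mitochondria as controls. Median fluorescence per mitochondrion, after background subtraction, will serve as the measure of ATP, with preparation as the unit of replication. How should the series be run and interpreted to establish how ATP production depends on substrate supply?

The interpretation depends on what makes this probe light up. Its two zinc centres bind a polyphosphate chain, which restores xanthene fluorescence. ADP supplies such a chain as well as ATP does, and both bind at roughly micromolar concentrations. AMP and orthophosphate give much weaker responses and are lesser concerns, but you are adding a responsive molecule at up to 500 times the probe concentration.

Washing removes external ADP, but not what is in the matrix or remains associated with the organelles. Converting matrix ADP to ATP merely swaps one fluorescent complex for another. Meanwhile, the adenine nucleotide translocase exports new ATP in exchange for ADP, so most of the product leaves with the wash and the combined matrix pool changes little. Millimolar external ADP could also hold probe outside and reduce loading.

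If no ATP were made at all, you could therefore still see fluorescence rise and plateau with ADP, or see a flat or falling curve if saturation or competition dominated. Buffer and unstained controls cannot distinguish these cases. Even an ATP-selective probe would report the amount remaining rather than its rate of production.

As designed, the series cannot establish how synthesis depends on substrate. Test the probe against ADP and ATP without mitochondria, then repeat the series with oligomycin and with carboxyatractyloside. I expect much of any ADP response to survive oligomycin. For the real answer, measure initial ATP production in the whole suspension by luciferase or a hexokinase-coupled assay, holding succinate and phosphate constant and concentrating your ADP points between roughly 5 and 500 µM. Include diadenosine pentaphosphate to inhibit adenylate kinase, run ADP-only blanks for contaminating ATP, and plot the oligomycin-sensitive rate. Single-mitochondrion measurements would need a sensor that discriminates ATP from ADP, and would describe matrix ATP content.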